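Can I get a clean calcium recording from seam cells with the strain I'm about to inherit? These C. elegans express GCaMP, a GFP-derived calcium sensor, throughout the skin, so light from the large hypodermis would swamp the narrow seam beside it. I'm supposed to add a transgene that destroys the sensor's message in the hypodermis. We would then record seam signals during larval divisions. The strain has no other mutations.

My instinct says the silencing would travel and erase both signals. But in C. elegans, hypodermal GFP is strongly silenced by a locally made hairpin while the seam reporter scm::GFP keeps its apparent brightness. If our sensor follows suit, crossing in a transport mutation would be wasted effort, so I'll start with the strain as it is.

The promoter matters most, because we're recording divisions and native dpy-7 is weakly active in dividing seam cells. I'll put a hairpin matching our sensor under dpy-7syn1, the hypodermis-restricted variant.

Whether this sensor will be spared is unsettled, especially as labs' experiences of spread are mixed. I'll mark carriers in red and compare resting fluorescence in each tissue with that of unmarked siblings, using matched stages and the same unsaturated exposure.

A bright hypodermis means injecting again. If the seam dims too, I'll retest in import-deficient sid-1 animals, keeping that background if only the seam recovers, and examining the promoter or lowering the dose if it doesn't. With a dark hypodermis and an undimmed seam, I'll begin recording.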